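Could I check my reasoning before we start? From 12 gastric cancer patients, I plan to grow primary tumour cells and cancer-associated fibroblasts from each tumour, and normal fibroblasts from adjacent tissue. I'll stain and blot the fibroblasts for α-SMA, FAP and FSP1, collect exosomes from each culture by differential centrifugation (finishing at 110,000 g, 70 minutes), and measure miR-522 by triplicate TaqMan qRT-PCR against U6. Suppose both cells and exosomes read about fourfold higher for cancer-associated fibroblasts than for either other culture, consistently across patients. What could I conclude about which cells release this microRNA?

Attribution depends first on what grows from the tissue. Fibroblasts readily overgrow primary epithelial cultures, and some tumour cells can persist among fibroblasts. The α-SMA, FAP and FSP1 measurements characterise the fibroblasts without excluding a minor epithelial population. However, mixing makes cultures more alike. Tumour cells with a low signal could not raise the fibroblast reading fourfold, and fibroblasts in the tumour culture would shrink the difference. An artefact would require a rare, very strongly expressing population that consistently entered only the cancer-associated fibroblast cultures, which is unlikely across 12 patients.

The medium and spin come next. Serum supplies bovine vesicles and RNA, and 110,000 g pellets these along with some protein complexes. However, miR-522 belongs to a primate-specific cluster, so bovine serum is not a credible source of it. Serum could contribute conserved U6, making identical vesicle-depleted collection medium and a medium-only blank sensible. Co-pelleting limits the claim that the microRNA is inside exosomes, but does not change which culture released it.

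Finally, U6 is a nuclear RNA whose presence in pellets varies with export and cell death. Fourfold less U6, about two cycles, could mimic the exosome result, and that much variation is possible in pellets alone. Yet the same difference appears in whole cells, where U6 is abundant, and against two different comparison cultures. Matching artefacts in both sample types are much less likely than real enrichment, and the raw Ct values offer an easy check.

The reasoning therefore holds. Cancer-associated fibroblasts contain more miR-522 and release an exosome fraction richer in it than matched tumour cells or normal fibroblasts, making them the likeliest main source among these cultures. The other cells may release some too. Claiming fourfold greater secretion per cell would require a spike-in and normalisation to cell number and collection time, while their share within a tumour also depends on cell abundance.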